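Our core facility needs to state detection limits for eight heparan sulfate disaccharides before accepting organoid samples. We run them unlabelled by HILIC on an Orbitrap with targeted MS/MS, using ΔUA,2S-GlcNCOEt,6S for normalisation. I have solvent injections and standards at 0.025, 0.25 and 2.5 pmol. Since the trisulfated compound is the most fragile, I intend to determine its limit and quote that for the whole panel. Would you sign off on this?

I would not, because your worst case may be ΔUA,2S-GlcNAc,6S. Your normalising compound is nearly the same molecule and can put background into its transitions. The penalty could be around an order of magnitude, but support for that figure is limited and the mechanism is unsettled. Test your own setup as follows.

1. Run solvent and replicate blanks containing only internal standard before anything concentrated. Examine all eight analytes.

2. Change the spike level and see whether any blank peak changes in proportion.

3. Compare that peak with authentic disaccharide. The same retention and fragment ratios suggest contamination, which no Orbitrap setting can resolve, so use less spike or a different supply. Elution with the internal standard calls for adjusting isolation, fragments or gradient.

4. Fix the spike at the lowest precise level, and add calibrants between 0.025 and 0.25 pmol. Regress each analyte-to-standard area ratio on amount, looking for a positive intercept before subtracting anything.

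5. Quote each detection limit separately as 3.3s/slope, with s being that ratio's standard deviation in spiked blanks. Confirm it with repeated low standards.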